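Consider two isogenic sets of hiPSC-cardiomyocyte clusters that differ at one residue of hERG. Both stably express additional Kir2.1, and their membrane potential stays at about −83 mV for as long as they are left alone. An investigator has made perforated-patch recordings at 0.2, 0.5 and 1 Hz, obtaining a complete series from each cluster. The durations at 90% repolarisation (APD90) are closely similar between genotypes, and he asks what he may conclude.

The conventional analysis compares APD90 at a common paced rate, and its weakness is that it can understate differences between preparations that beat by themselves. Their voltage creeps upward between beats, sometimes further in one genotype, and an early stimulus probably prevents that difference from shaping the next action potential. Spontaneous duration, take-off potential and upstroke velocity must then be examined as well.

That weakness does not affect this example. With added Kir2.1, both sets of clusters remain at −83 mV, so a beat starts from the same level however long the investigator waits. Nor has rapid pacing filtered out the longest action potentials, since each cluster completed a series at 1 Hz and below.

He should therefore proceed conventionally. He averages at least ten settled beats at each rate and fits APD90 against genotype and rate, accounting for differentiation and repeated measurements within clusters. If the confidence interval excludes a difference large enough to matter, he may conclude that the substitution has no appreciable effect on APD90 under these conditions.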